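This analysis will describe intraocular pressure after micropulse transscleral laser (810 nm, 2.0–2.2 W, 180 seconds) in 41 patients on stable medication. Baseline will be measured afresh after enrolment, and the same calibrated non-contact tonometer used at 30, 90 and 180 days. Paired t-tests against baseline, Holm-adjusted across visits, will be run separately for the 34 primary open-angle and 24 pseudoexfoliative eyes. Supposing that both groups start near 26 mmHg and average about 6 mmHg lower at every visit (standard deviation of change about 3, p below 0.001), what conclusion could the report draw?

The paired t-test was built for independent subjects, and your 58 eyes come from 41 people, so 17 patients contribute both eyes. Fellow eyes tend to respond alike, which makes the standard errors too small. However, even if the 24 pseudoexfoliative eyes were worth only 12 independent observations, a 6 mmHg fall with a standard deviation of 3 would give a t of about 7, still below p = 0.001 after adjustment. Accounting for patient will widen the intervals without changing the finding.

The tonometer, for its part, assumes fairly ordinary corneal thickness and stiffness. Transscleral treatment largely spares the cornea, and any fixed offset mostly cancels within each eye, so a 6 mmHg artefact a month or more later is implausible. Regression to the mean should also be small, because your baseline is measured afresh after enrolment.

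The report can conclude that, on stable medication, pressure fell by about 6 mmHg, or 23%, to around 20 mmHg in both groups, and that the reduction was present at 30 days and maintained through 180. The laser is the likeliest explanation, although this single-arm design does not establish longer durability or equivalence between the two glaucoma types.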